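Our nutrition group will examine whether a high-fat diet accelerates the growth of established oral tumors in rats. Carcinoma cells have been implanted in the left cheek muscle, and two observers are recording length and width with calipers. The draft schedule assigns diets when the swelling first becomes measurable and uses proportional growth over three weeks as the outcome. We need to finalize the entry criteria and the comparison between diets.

Starting volumes will be established by imaging before diets are assigned. Calipers cannot separate a small tumor from the muscle around it. In mice, a nearly tumor-free cheek can read about 100 mm³, and two observers can agree while sharing that error. A similar offset in rats would admit animals without established tumors and shrink the growth ratios we want to compare.

The anatomy makes this plausible, but the evidence is limited and comes from mice. We will borrow no numerical correction and will check the procedure in our rats.

1. We will collect head CT scans without contrast, starting with 0.2 mm voxels and confirming that the tumor remains on one side.
2. An automated routine will threshold the skull and teeth, use them to orient the head, and register the scan to a left-right flipped copy.
3. It will subtract the normal side's tissue, filter the map of surplus thickness, and add up the remaining volume, allowing for voxels stretched or compressed during registration.
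4. We will examine overlays and repeat some scans after repositioning. Coded tumor-free rats will be measured by both methods to reveal what each reports when nothing is there. These checks establish repeatability and detection limits, although not absolute accuracy.
5. Rats will qualify when their imaged volume clearly exceeds both the detection limit and the rescan error. Diets will be randomized among animals of similar imaged size.
6. We will scan again at three weeks and compare log(final volume/starting volume) between diets, using only CT values.
7. Whenever paired readings exist, we will graph the caliper discrepancy against tumor size.

Should scanner access fall through, diets will be randomized on one preset day after implantation, and final absolute volume will replace proportional growth. Small readings will not justify exclusion, and observers will be masked to diet and earlier measurements. This alternative has not been validated.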